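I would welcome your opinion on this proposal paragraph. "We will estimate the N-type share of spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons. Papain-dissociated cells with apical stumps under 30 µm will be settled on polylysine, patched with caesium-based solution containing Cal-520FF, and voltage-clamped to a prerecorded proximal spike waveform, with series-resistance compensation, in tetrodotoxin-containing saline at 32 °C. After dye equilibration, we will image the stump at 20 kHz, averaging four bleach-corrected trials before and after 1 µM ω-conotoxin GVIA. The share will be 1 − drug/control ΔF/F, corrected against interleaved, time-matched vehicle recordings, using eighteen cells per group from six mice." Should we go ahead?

For the fractional drop in fluorescence to give us the N-type share, the toxin must remove one route of calcium entry without changing the others. In a freely firing cell, blocking N-type channels could reduce calcium-activated potassium current, broaden the spike and admit extra calcium elsewhere, though labs have reported mixed results on this. Here we impose the waveform, while caesium and tetrodotoxin suppress currents that would fight the clamp. With short stumps and series-resistance compensation, the voltage should be nearly the same before and after block.

Next we should consider what the preparation does to the channels. Papain can cleave surface proteins, but toxin-sensitive N-type currents generally survive gentle dissociation, and nothing here points to selective loss. Polylysine is a polycation that could interfere with toxin binding if free in solution, but ours is adsorbed to the glass, and 1 µM GVIA is well above what block requires. That margin also makes modest peptide loss to tubing unlikely to matter.

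The dye buffers calcium as well as reporting it, and saturation would make us underestimate the share. However, Cal-520FF has a dissociation constant of roughly 10 µM, well above the expected spatially averaged transient from one spike. Its response should be close to linear, and after equilibration its buffering should largely cancel in the ratio. Signals will be small at 20 kHz, but we can pool pixels across the stump as well as averaging trials.

Finally, whole-cell dialysis at 32 °C encourages calcium-channel rundown, and bright illumination can bleach the dye or damage the cell. Either could masquerade as block. The interleaved, time-matched vehicle recordings experience the same drift, so they and the bleach correction address this directly.

I would go ahead as planned. I am fairly confident that the remaining risks are small for estimating the N-type share in the proximal stumps of these dissociated neurons.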